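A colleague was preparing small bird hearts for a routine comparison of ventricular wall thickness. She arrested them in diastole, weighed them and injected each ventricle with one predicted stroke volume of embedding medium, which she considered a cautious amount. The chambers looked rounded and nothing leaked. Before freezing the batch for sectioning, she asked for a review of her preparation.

One stroke volume seems cautious, yet it can rupture the right ventricular wall during freezing, probably because the medium expands while the wall stiffens. She should withdraw half now, leaving 0.5 × 0.175 × M^1.05 mL per ventricle, where M is heart mass in grams. A 5 g heart keeps about 0.47 mL, since the medium need only outline the cavities. The best fraction is not established, so she should freeze and section spares first, reduce it if walls split, and use the same fraction throughout.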